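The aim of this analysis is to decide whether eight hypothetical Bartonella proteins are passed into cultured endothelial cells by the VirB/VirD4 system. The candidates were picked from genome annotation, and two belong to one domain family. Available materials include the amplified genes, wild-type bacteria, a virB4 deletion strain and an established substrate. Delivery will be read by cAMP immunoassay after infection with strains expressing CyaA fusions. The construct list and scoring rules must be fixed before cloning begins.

Fuse CyaA to each end of every candidate in separate constructs, giving sixteen test plasmids. Relying on N-terminal CyaA because signals tend to be C-terminal could lose substrates that are transferred efficiently only in the opposite arrangement. Even the two family members may need different arrangements.

All plasmids will share a backbone and promoter, and each fusion will have a single, final stop codon. After expression checks, each will be assayed in wild type and the deletion strain. Uninfected and CyaA-only wells will set the threshold. The established substrate, in its validated orientation, must show VirB4 dependence before any negative is accepted.

Orientations will never be pooled. Delivery is supported when either reproducibly clears the threshold and drops clearly in the mutant. A candidate with only one usable fusion remains inconclusive if that fusion is negative, regardless of its abundance. Two expressed negatives will be reported as "translocation not detected", with orientations and sampling times. How often placement changes a verdict is unknown, so we will list both outcomes for every protein.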